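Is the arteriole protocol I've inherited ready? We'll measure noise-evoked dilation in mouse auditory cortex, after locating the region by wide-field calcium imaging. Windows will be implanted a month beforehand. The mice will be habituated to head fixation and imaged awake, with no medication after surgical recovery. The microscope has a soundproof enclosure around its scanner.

Scanner noise might mask the stimulus, but the enclosure takes care of that.

I'm using a neuronal signal to set up a vascular measurement, and a sedative can spare the first while suppressing the second. Chlorprothixene can nearly erase dilation behind a normal-looking calcium map, though labs' results vary and anyone using it should check. That requires the drug to be in the animal, and ours will have had nothing for weeks.

If we needed anaesthesia, I'd use about 1% isoflurane alone, which delays but preserves dilation, and stay under 1.5%. We don't, and awake imaging is the better way to see normal coupling. I'll run it as written, averaging trials and making the ordinary comparison with silence.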